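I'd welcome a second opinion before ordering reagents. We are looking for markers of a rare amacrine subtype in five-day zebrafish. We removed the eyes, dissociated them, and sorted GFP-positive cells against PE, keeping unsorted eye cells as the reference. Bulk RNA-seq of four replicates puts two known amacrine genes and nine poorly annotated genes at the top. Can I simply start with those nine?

A hurried shortlist could mistake noisy ratios from a handful of reads for strong enrichment, so check the counts behind those nine. Otherwise, yes, start with them.

The top of such a list becomes suspect when whole larvae are dissociated. Digestive cells can then enter the gate, and their abundant enzyme transcripts can outrank real markers. You began with isolated eyes, so pancreas and gut never reached the sorter. You need no digestive enzyme pilot or unusually deep search, and the high positions of your known genes support an ordinary reading.

Keep the candidates that are well covered, consistently enriched across replicates and significant after correction for multiple testing. Check whether any are known dissociation responses, without rejecting them on resemblance alone. Look up their expression in other retinal cell types and give priority to the most restricted. Then perform in situ hybridization on five-day retinas, together with GFP staining, to see whether each labels your subtype or amacrine cells generally. If too few prove specific, continue down the ranking.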